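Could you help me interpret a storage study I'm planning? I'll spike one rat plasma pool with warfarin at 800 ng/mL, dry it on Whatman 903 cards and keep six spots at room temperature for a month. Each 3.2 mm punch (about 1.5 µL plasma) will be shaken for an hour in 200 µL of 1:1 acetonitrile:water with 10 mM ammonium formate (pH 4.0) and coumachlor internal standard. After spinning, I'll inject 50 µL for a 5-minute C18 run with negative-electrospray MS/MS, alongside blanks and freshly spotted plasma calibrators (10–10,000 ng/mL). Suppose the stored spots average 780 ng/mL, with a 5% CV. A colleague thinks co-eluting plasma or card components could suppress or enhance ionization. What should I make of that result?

Let's imagine that our 780 ng/mL is wrong, and that a good share of the warfarin was lost even though the blanks and calibration looked fine. What could have hidden that?

We can start with your colleague's idea. Plasma lipids, salts and card extractables can alter electrospray response, and a clean blank wouldn't reveal it. But our calibrators are also plasma dried on card and extracted the same way, so any shared effect is already built into the curve. We also dilute 1.5 µL into 200 µL, about 130-fold, and inject the equivalent of less than 0.4 µL of plasma. Coumachlor, a close structural relative, should correct much of any remaining variation.

What the fresh calibrators can't see is something peculiar to a month-old spot. To hide a 20% loss, ageing would have to produce a substance that boosts the warfarin-to-coumachlor ratio by about 22%, almost exactly cancelling the loss. That takes a large, selective effect and a coincidence, which is unlikely in such a dilute extract. Similar coumachlor areas in stored and fresh samples would give us further reassurance from data we'll already have.

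The other blind spot is release from the paper. Coumachlor arrives in the solvent, so it can't tell us whether aged spots hold on to warfarin more tightly. But that would push our result down, and we are only 2.5% below nominal, leaving little room for either poor extraction or degradation.

So we should take the result at face value. We recover 97.5% of nominal, and six spots with a 5% CV give a 95% confidence interval of roughly 740 to 820 ng/mL, before calibration uncertainty. That is comfortably within the usual ±15% limit. Warfarin at this concentration is stable in these dried plasma spots for a month under your storage conditions, and matrix effects are no good reason to doubt it.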